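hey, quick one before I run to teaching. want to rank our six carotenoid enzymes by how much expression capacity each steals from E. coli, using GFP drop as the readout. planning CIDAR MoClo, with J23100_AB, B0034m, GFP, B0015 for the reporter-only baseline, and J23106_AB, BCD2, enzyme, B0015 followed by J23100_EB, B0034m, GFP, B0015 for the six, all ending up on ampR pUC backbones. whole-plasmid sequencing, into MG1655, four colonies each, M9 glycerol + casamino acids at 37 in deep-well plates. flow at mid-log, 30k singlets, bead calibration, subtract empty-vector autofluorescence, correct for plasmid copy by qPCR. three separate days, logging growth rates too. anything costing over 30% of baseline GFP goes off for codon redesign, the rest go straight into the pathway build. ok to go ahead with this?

Before we read a GFP drop as burden, let's see what else could move it. Copy number on pUC plasmids can shift with insert and stress, but qPCR covers that. Slower growth lets stable GFP accumulate, which could hide a cost, but the logged growth rates let us account for it. Pigment interference is unlikely, since a single carotenoid enzyme in MG1655 should not make coloured product. Sequencing and BCD2 deal reasonably with assembly errors and uneven translation initiation.

That leaves the comparison itself. We are treating J23100_AB and J23100_EB as the same promoter, which assumes that an assembly junction is inert spacing. This promoter is only 35 bases long and begins right at its −35 box, so the fusion site and neighbouring DNA sit where RNA polymerase makes upstream contacts. In the baseline, those positions hold the A junction and vector sequence. In the six test plasmids, they hold the E junction and the end of B0015. That difference could change promoter strength in either direction, and any transcription leaking through the terminator would add to it.

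So GFP could differ from baseline even if an enzyme cost nothing. Sequencing would confirm the intended constructs, while beads and qPCR would leave the offset untouched. The six share a reporter context, so their order should largely survive, but the 30% cutoff may not. For illustration, if the new context alone lowered output by 25%, a true cost of 10% would appear as about 33% and trigger a needless redesign. A stronger context could instead let costly enzymes through.

I would make one change before going ahead: build the baseline in the same two-unit layout and final backbone, with a short, untranslated dummy insert in the first unit, followed by B0015 and the identical J23100_EB reporter. We then apply the 30% cutoff against that. I cannot predict the size of the offset, but I am fairly confident the risk justifies one extra construct.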